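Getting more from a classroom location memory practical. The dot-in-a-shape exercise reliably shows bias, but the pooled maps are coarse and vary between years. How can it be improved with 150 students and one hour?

I'd run it as a game of telephone, with each student's remembered position becoming another student's target. Small biases accumulate, so the dots gather into sharp clusters, typically near edges and corners and often more than the textbook four.

Use a browser task with one shape and 500 evenly spread starting dots, each passed through 20 different students. That is about 67 trials each, or 15 minutes with practice. Show each dot for one second, leave a one second blank, and shift the shape before the response so nobody can mark the spot with a finger.

Map the final positions with a Gaussian kernel about 0.025 of the image size. Keep timings, starting dots, device type and smoothing the same each year, since brief exposures or heavy smoothing can hide clusters. Reissue trials with wild misses, which derail chains. Check that the map has stopped changing, and compare maps from two halves of the chains to check reliability.

If passing responses is impractical, give everyone different random targets and smooth the pooled error vectors.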